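When unlike parts are measured together, something pronounced in one part can appear faint in the whole.

Light scattering from a drug suspension mainly describes the abundant small particles. Average size can therefore hold steady while sparse needles grow, probably fed by dissolving particles, and settle or escape sampling. Microscopy reveals them.

An electrode on the cochlea sums currents from many hair cells. Where neighbouring cells respond out of step, their currents largely cancel, and an active region gives a feeble signal. The mechanisms differ, but neither total reveals what its contributors are doing.

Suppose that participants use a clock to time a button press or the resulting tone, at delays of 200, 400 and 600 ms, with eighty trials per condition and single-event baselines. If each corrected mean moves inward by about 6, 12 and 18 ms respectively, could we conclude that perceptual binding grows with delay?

These figures are also composites, in which scarce extreme values would be muted by ordinary ones. As with the needles, the concern is a rare class: reports of the event that was not requested. Unlike the cochlear currents, they reinforce one another, displacing each mean by approximately their probability times the delay. A constant 3% would reproduce the entire trend without any binding.

Means alone thus establish only that reports shifted. To go further, keep all trials and fit each participant's action reports with (1 − p)fA + p·fO, where p is the false-report probability and fA and fO are the baseline action and outcome densities, placed at their event times. Reverse the roles for tone reports, sharing p. Compare this mixture with null and causal-inference models by AIC, checking by simulation that the design can distinguish them.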